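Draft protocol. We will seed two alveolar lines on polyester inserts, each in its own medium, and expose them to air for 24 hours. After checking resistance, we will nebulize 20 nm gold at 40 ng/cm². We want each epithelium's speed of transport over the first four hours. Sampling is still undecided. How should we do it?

Comments. This infers one property from an endpoint that other differences between the groups can shift. The group favoured by those differences then wins undeservedly. Reflectance readings, for instance, can rate one face of a wheat leaf wetter than the other, probably owing to its structure.

Here each line will have built its own surface liquid, possibly severalfold deeper in one. The same dose would be more dilute there, with farther to go, and would probably cross later. You could report slow epithelium when the delay lies above it. Establish the depth beforehand, and track gold in that liquid afterwards.

1. At exposure time, pipette the liquid from about ten unrinsed spares per line.
2. Calculate depth in µm as 10 × volume (µL) / area (cm²), using confocal imaging below 10 µm.
3. At 2, 4 and 24 hours, harvest two apical rinses, cells and basal medium separately.
4. If the deeper culture lags and then catches up, repeat at equal depths, rechecking resistance.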